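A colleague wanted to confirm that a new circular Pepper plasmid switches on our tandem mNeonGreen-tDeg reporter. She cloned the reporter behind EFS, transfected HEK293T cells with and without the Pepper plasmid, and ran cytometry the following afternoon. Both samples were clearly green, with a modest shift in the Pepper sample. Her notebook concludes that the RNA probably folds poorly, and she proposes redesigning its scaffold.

Put the reporter under UbC, with miniCMV alongside, before redesigning the RNA. Poor folding cannot explain green cells that never received Pepper. Even EFS can apparently supply reporter faster than degradation removes it, leaving about twofold activation where UbC may give about tenfold. The weaker miniCMV sacrifices signal and gives nearer sixfold. These are thinly supported guides, so test both promoters with and without comparable Pepper expression. Divide the mean with Pepper by the mean without, and keep the highest ratio with a nearly dark control and usable signal.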